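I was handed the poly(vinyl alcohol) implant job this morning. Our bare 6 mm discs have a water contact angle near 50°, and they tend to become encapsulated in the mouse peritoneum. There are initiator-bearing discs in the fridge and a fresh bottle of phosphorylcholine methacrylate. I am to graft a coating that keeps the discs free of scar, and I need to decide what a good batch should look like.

I want smoothness above all. Unrestricted chains can build a rough, micrometre layer that wets perfectly yet scars far worse than bare gel. Chain length is roughly conversion × [monomer]/[free initiator], so I will use 500 mM monomer with 50 mM sacrificial initiator for about ten units. A good batch will show surface phosphorus, be no rougher than bare discs by profilometry, and probably still read near 50°. Complete wetting would make me suspect overgrowth. Roughness is only the likely culprit, so bare controls go into mice too.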